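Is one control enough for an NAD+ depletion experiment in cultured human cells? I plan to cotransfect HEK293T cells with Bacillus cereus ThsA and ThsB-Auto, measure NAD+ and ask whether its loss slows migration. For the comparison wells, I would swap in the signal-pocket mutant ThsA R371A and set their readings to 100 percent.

Normalizing straight away would understate the depletion if R371A has excess activity of its own. It does in Nicotiana benthamiana leaves, where it consumes more NAD+ than wild type without ThsB and kills tissue. For human cells, assume neither outcome. Before using it, compare it with wild type in your cells, both without ThsB, and reject it if NAD+ falls further. You can start the migration experiment without it by using two catalytic controls: dead ThsA N112A with ThsB-Auto, and wild-type ThsA with inactive ThsB-Auto E85Q. Set the E85Q wells to 100 percent.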